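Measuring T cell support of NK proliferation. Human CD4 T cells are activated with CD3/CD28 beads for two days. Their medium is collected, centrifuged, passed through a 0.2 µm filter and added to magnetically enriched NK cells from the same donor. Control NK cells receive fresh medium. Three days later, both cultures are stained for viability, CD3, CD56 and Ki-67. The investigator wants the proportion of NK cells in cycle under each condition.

Such measurements arise when an experimenter separates what T cells secrete from what they do by touch. The NK cells receive cytokines, while the cells that made them are removed by centrifugation and filtration.

This matters for gating. NK cells that share a well with activated CD4 T cells can take up CD3 during contact and also appear dimly CD4-positive. Excluding every CD3-positive event then undercounts them and probably removes helped cells, so a pre-culture dye or positive NK markers must define the population. With filtered medium, that contact never occurs, and the standard gate is the right choice.

Select live singlets, place the CD3 boundary using a fluorescence-minus-one control, and take the CD3−CD56+ cells. Use the same gate in both conditions. Calculate the cycling fraction as Ki-67-positive NK events divided by all NK events, and compare treated and control values within each donor. Any small CD3-bright population is most likely T cell carryover from the enrichment and should be excluded, since dividing T cells could inflate the result.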